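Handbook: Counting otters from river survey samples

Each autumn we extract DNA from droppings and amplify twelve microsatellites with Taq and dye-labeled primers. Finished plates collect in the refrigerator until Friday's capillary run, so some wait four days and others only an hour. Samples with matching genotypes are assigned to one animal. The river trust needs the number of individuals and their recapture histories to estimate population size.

1. Size a portion of the first plate as soon as cycling ends. This records where the alleles belong.
2. Move every finished plate directly to −20°C. This matters most, because refrigerated Taq can add a second untemplated base to the A-tailed allele, N. At vulnerable markers, N+1 reaches about a quarter of N's height in five days. On the bench it can replace N, so one otter may be counted as two, inflating the estimate.
3. Limit enzyme and final extension to what clears the incompletely tailed N−1 peak. Both encourage the extra addition, as can primer tails meant to improve adenylation.
4. Keep a few duplicate aliquots refrigerated until Friday, since susceptibility depends on the primers and mix and the evidence is narrow. From peak heights, calculate H(N+1)/[H(N) + H(N+1)] per marker. An increase confined to refrigerated aliquots implicates active enzyme.
5. Before counting animals, check genotypes that differ by one base against fresh traces, or reamplify. Reinjection cannot settle the matter, because denaturing leaves the added base attached.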